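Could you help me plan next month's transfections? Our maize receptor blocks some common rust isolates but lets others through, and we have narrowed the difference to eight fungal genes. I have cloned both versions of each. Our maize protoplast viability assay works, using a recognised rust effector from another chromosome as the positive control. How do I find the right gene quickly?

Most people would first pair each clone with the receptor and watch for death. Include those wells, but they would miss a suppressor masking your control effector. Check whether colonising isolates express that effector intact.

On the same plate, combine every clone with receptor and effector, keeping effector dose and total DNA equal. Measure how much of the signal lost to effector-induced death each clone restores. Pursue any gene whose colonising version alone restores some, provided neither version alters baseline or receptor-free readings. That is only overexpression evidence, so check it against your isolates' phenotypes.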